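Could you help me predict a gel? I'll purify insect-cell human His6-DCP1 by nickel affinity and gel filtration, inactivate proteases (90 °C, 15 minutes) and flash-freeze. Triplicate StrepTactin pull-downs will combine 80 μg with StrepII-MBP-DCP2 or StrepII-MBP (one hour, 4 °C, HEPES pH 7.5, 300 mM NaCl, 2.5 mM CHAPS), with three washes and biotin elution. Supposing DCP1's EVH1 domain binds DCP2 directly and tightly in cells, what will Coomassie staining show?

Following DCP1 from the cells to the gel, I would first ask whether it is made in a form that can bind. Insect cells are a reasonable host, a His6 tag is small, and nickel affinity and gel filtration are gentle. If you collect a soluble peak clear of the void, the EVH1 domain is probably folded at that point.

The 90 °C step is a much larger threat. EVH1 binds through a folded surface, and a human domain of this kind would typically melt at roughly 45–65 °C. Some small domains refold on cooling, but full-length DCP1 is a trimer with long disordered regions, and 15 minutes unfolded at stock concentration strongly favours aggregation. Flash-freezing won't reverse that. If you spin the thawed sample, much of the DCP1 will stay in the pellet. Otherwise, inactive protein will leave in the unbound fraction and washes, or lodge on the beads regardless of bait. Biotin will release the baits while leaving most of those aggregates behind.

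Could enough survive? Your 80 μg is generous, so roughly 1% remaining active might give a faint band, but I wouldn't count on that fraction being both refolded and free of aggregates. The salt, CHAPS and three washes are minor concerns, since a tight complex should generally tolerate them.

I therefore expect strong StrepII-MBP-DCP2 and StrepII-MBP bands in their respective eluates, with DCP1 absent or similarly faint in both. An unspun input will look normal because SDS dissolves the aggregates, making this false negative look convincing. Omit the heating and control proteolysis with inhibitors and cold handling, then compare heated and unheated aliquots, including their supernatants and pellets. If the tight interaction needs no other cellular factor, unheated DCP1 should give a clear band specifically with DCP2.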